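Halving a legume root nodule is meant to show whether symbiotic bacteria live inside, with pink taken as yes. Chickpeas treated with the hormone cytokinin, however, can make uninfected swellings coloured by an unidentified pink pigment. Colour then overstates infection, and stained sections are needed. Any indicator may gain new sources when its setting changes.

**Worked case**

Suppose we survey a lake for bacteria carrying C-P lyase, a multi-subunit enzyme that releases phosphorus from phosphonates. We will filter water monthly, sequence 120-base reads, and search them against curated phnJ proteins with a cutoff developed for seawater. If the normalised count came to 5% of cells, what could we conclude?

The figure rests on one indicator moved into new surroundings, where anything else that triggers it adds to the total. A 40-residue match corresponds to the colour, and similar fragments of other proteins would be the empty swellings. A rare pathway could thus appear fairly common.

In the ocean, phnJ can give around ten times the abundance of its indispensable partner phnI, and the reverse trend, despite curated references and tuned cutoffs. Mistaken matches are the probable reason. Whether lakes behave alike needs checking, so for now 5% is a possible overestimate.

A read cannot be sectioned, but its partners can be sought. Count phnI and phnM as well, allowing for gene length and extra copies. Report prevalence if the three give similar values, match the same lineages and move together through the year. If one is in excess, search its reads against a general protein database and recalculate from lineages common to all three.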